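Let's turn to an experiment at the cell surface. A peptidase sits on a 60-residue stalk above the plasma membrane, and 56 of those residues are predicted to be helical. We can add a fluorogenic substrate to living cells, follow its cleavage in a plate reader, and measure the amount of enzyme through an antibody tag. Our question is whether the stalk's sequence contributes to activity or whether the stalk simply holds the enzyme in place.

Most people would substitute 60 residues of glycine and serine and say that length was controlled. But they have controlled only the number of residues. A helix advances about 1.5 Å per residue, and an extended chain about 3.5 Å. Our stalk reaches roughly 100 Å, while its replacement can coil up or stretch to 210 Å. If fluorescence drops, you cannot tell whether sequence or geometry was responsible.

So make length a variable, and remember that you can overshoot. Build linkers of about 5, 32 and 60 residues. The middle one, at 50–60% of the native count, is your leading candidate, because it may work where both extremes fail. That fraction has little evidence behind it, which is why you test all three.

Express them beside wild type in cells lacking the peptidase, divide each rate by enzyme abundance, and check delivery to the surface. Now, which construct answers our question? The best one does. If it equals wild type, activity in this assay does not require the native sequence. If none does, try lengths on either side of your best before concluding anything.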